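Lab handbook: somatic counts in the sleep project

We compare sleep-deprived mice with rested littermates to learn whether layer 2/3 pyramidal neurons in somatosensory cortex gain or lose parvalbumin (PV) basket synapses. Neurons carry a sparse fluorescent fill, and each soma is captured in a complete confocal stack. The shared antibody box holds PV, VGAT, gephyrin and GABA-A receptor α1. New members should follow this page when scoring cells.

1. Mark touching PV/VGAT boutons with gephyrin hidden. Requiring it misses roughly 20–35% of true somatic inhibitory synapses and favours large ones. With confocal intrabody imaging, about 60% of appositions can lack it.
2. Count a synapse when α1 lies between bouton and soma, because touch alone admits bystanders. Validate distances against shifted channels.
3. Log gephyrin separately, so that scaffold changes cannot pass for synapse loss.
4. Verify some gephyrin-negative contacts by serial electron microscopy, because published results conflict and our tissue may differ.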